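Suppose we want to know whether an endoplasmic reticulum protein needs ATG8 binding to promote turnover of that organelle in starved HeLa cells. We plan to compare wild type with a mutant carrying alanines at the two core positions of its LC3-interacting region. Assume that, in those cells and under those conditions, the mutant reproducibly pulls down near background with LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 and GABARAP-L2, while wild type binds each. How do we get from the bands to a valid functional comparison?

Begin with what produces a band. Within the linear range of the assay, recovered protein depends on how much was in the lysate, how much bait reached the beads, and how well the two associate. Nonspecific sticking adds to that signal.

First, remove the sticking by subtracting a matched tag-only control. Second, remove the differences in amount by calculating, for each paralog, B = (pulled-down signal − background) / (input × recovered bait). Third, calculate R = B for the mutant / B for wild type. An R near one means that binding is retained, and an R near zero means that it is largely lost. Recovery of p62 shows that the bait is working, and independent repeats show whether R is stable.

Fourth, consider what the cell offers. Any paralog that still binds might support function, so R must be small for every paralog that wild type binds. A small R for LC3B does not imply the rest. When LMX1B is overexpressed in human cells, two core alanines lower LC3B binding while leaving four paralogs, and function, close to normal. That is why an uncharacterized motif calls for a second mutant, lacking −1 through +8 around the aromatic residue at 0, and a full panel for both.

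Fifth, apply the requirement here. All six ratios are small, in the very cells and conditions of the turnover assay. The alanine mutant therefore qualifies. Even if a deletion qualified too, we would choose the two substitutions as the smaller change, so building one could not alter our choice.

Finally, express wild type and mutant at similar levels, confirm that both reach the endoplasmic reticulum, and measure turnover beside an empty-vector control. Reduced activity in the mutant would support a role for ATG8 binding. We accept the double-alanine mutant as binding-deficient and go straight to that assay.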